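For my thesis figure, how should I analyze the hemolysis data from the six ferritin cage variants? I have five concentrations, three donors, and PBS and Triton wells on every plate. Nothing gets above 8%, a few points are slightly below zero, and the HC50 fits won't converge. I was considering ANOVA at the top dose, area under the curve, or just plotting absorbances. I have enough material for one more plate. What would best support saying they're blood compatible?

Plot percent hemolysis against concentration, and report each variant's top-dose mean with a confidence interval. Compatibility depends on how high hemolysis could plausibly be, which a nonsignificant ANOVA can't tell you. Area under the curve obscures dose, and raw absorbances don't compare well across plates.

1. Normalize within each plate as 100 × (sample − PBS) / (Triton − PBS). Keep the negative values, since zeroing them biases the mean. They may be ordinary scatter, but protein can also protect washed cells from background lysis in PBS, making this baseline understate hemolysis.

2. Average technical replicates within each donor, so n is 3. Draw six small panels with a log concentration axis, individual donors and their mean, sharing a y-axis of roughly −2 to 10%.

3. Drop the HC50 fits. They fail because nothing approaches 50%, so report HC50 as greater than the highest concentration tested.

4. Compare the one-sided 95% upper confidence limit with a stated threshold. For three donors, that is the mean plus 1.69 standard deviations. ASTM F756 treats under 2% as nonhemolytic, 2 to 5% as slightly hemolytic and over 5% as hemolytic, though you should say you're borrowing those benchmarks. A reproducible 8% would not pass, so give the highest concentration that does.

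5. Spend the last plate on interference and the baseline. Iron-loaded ferritin absorbs at hemoglobin wavelengths and can mimic dose-dependent lysis. Run each variant at all five concentrations without cells, processed identically, and subtract those blanks if the batches and settings match. Use the remaining wells for top-dose triplicates with a fourth donor, plus PBS, Triton and BSA in the same buffer, matched by mass and by molarity since the cages are much larger. If BSA and PBS agree, that supports your baseline. If BSA reads lower, use it as that plate's zero and treat earlier passes within that gap of the threshold as inconclusive. If your cages are iron-free or already blanked, prioritize additional donors instead, still including BSA.

For variants that pass, write "Hemolysis was below 5% at concentrations up to X in washed human erythrocytes," name the baseline, and relate X to the intended exposure. If the interval crosses the threshold, report the estimate and call it inconclusive. I'd claim low hemolytic activity, since blood compatibility also covers coagulation, platelets and complement.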